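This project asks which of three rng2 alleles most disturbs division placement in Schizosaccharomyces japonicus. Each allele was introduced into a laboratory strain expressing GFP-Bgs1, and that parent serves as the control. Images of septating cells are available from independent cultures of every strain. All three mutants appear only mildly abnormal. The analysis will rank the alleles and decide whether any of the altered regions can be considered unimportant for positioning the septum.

The ranking will rest on strains with untagged Bgs1. In S. pombe, GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant lacking its IQ motifs. A matched parent cannot cancel such rescue because its septa are already centered, so an important region could look dispensable. The evidence is narrow and comes from another species, so we will test for suppression without assuming it.

1. We will prepare the control and each allele with and without GFP-Bgs1, holding other markers constant. Replicate cultures will be grown in parallel and scored using Calcofluor White.
2. From cell length L and the septum's distance d to the closest tip, we will calculate percent offset as 100 × (L/2 − d)/L. We will present the distribution and the proportion exceeding 10%, using our own wild type as the baseline. Cells with one septum and cells with several will be tallied separately.
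3. Each allele's primary effect will be untagged mutant minus untagged control. Its tag bias will be (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicates. Negative bias in a defect frequency indicates suppression, and positive bias indicates aggravation. Each allele needs its own estimate, since unequal rescue could change the ranking.
4. To establish whether displaced septa come from sliding, we will image a ring marker about every three minutes from spindle appearance in cells with untagged Bgs1. Every marker will first be checked against the corresponding untagged mutant, because fusions can also worsen defects.

If an allele can be examined only with GFP-Bgs1, we will name that background and state that its effect may be underestimated. We will not classify a region as unimportant from those data alone.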